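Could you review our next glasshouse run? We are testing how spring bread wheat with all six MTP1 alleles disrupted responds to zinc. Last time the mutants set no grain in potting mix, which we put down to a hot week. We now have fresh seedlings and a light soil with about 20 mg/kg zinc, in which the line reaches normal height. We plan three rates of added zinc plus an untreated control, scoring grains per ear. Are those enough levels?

Your untreated control is probably already too high in zinc. These mutants cannot trap the excess in their stem nodes, so potting mix causes male and female sterility, and your lighter soil can give tall plants with no selfed grain. All four treatments could read zero.

Build the series upward from a fertile baseline. Rinse the seedlings' roots until no soil remains, then plant them with wild-type siblings in half sand, half perlite by volume. Three times each week, through to harvest, apply a full nutrient solution buffered with 2.5 mM MES at pH 5.8, with ZnSO₄ cut to 0.005 µM. That is about a hundredth of normal.

Pilot that level alongside, say, 0.02, 0.1 and 0.5 µM. These higher doses are exploratory, since the threshold has not been mapped, and even the baseline needs confirming in your cultivar.

Shortly before flowering, look for anthers about 4 mm long and pollen that iodine blackens. Avoid relying on Alexander stain, which also reddens partly filled dead pollen. Where fertility is poor, assay anther zinc before adjusting anything.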